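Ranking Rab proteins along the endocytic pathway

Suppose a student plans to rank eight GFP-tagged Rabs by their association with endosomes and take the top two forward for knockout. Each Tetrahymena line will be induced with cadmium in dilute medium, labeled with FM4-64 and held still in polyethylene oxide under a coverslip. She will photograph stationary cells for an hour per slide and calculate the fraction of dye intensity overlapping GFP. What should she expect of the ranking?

She should expect that it may reflect time on the slide as well as the Rab. Cells mounted this way can develop apparent multivesicular phagosomes that accumulate FM4-64 and pass for endosomes. Limited, qualitative evidence indicates that affected cells become more common with time and are particularly evident in polyethylene oxide. A bright extra compartment lowers the score of a Rab absent from it and can raise the score of one present on it, so accepting every stationary cell could reorder the candidates.

She should inspect the dye channel, image early and record slide age. To test the mounting, she can mount half a labeled culture and leave half swimming, then score 30–50 cells each on the aging slide and a fresh mount at about 10, 30 and 60 minutes.

If the structures stay rare, ordinary sampling will do. If they are equally common in both, she should examine unlabeled, uninduced and polymer-free cells before calling them artifacts. If they increase only on the aging slide, selecting cells with few or none is workable, though not proven more accurate. Her first move should be to replace slides sooner and rank the Rabs from those images.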